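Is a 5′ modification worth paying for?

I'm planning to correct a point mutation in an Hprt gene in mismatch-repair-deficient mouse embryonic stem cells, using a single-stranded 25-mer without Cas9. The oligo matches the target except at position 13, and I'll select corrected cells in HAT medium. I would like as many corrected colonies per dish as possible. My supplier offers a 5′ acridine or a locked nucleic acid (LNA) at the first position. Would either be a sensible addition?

Yes. A terminal acridine or LNA gives more edited colonies in this kind of experiment, which is exactly what you want.

These modifications mislead people when the oligo also carries an unselected change near the 5′ end, say at position 5. The oligo is cut internally, 3′ of that change, so the cap raises the colony count while about nine in ten colonies still lack the outer base. That situation calls for three phosphorothioates between positions 5 and 8.

Your oligo differs from the target only at position 13. Everything on its 5′ side already matches the genome, so losing the outer bases removes nothing you wanted to introduce. The number of corrected colonies is a fair measure of success, and you have no outer change to protect.

Transfect as you normally would, include a no-oligo dish to show spontaneous revertants, select in HAT and confirm by sequencing the clones you intend to keep. Order the oligo with whichever of the two end modifications is cheaper.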